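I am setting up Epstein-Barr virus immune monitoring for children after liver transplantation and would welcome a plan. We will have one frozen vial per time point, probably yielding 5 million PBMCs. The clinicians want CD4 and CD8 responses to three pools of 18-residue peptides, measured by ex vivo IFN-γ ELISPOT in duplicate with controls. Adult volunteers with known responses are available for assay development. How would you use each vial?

Aim to get both assays from one anti-CD8 separation. Dividing a vial between two depletions leaves five standard wells per subset, and you need ten.

Incubate the counted cells with five washed M-450 anti-CD8 Dynabeads per expected CD8 cell, mixing for 20 minutes at 4°C. Reserve the unbound fraction for CD4 testing at 0.33 µg/ml per peptide. Rinse the bound fraction twice and test it, beads included, for CD8 at 3.3 µg/ml. Use 1 ml of medium per fraction, 100 µl per well and a 24-hour incubation. Keep to this direction, as positively selected CD4 cells lose spots.

Bead-bound cells do detect Epstein-Barr virus responses in frozen material. However, their numerical agreement with CD4-depleted PBMCs is established only for known herpes simplex virus 2 responses. Start with frozen cells from three of your adults, including a low responder. Make both CD8 preparations from equal inputs and run replicates at 3.3 µg/ml alongside matched DMSO wells.

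If differences stay within replicate scatter and background is low, process the children's vials this way. Otherwise, use paired depletions with fewer pools.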